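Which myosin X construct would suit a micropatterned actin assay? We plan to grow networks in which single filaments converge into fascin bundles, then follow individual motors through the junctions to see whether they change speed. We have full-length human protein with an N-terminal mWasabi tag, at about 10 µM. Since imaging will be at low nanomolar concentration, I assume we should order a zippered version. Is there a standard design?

Try your existing protein before ordering anything. The micromolar dimerization Kd and autoinhibition make it look like a poor candidate, yet in ordinary TIRF chambers it runs on single filaments and fascin bundles without cargo or a zipper. Its behaviour on patterned networks is unproven, so begin with the ordinary conditions and include an unpatterned chamber as a check.

Prepare motility buffer at pH 7.0 with 50 mM KCl, 1 mM ATP and 0.5 µM calmodulin. Just before loading, bring 0.7 µL of stock up to 1 mL, giving 7 nM. Image at 30 °C. In the plain chamber, expect runs of a few seconds, about twice as fast on bundles as on filaments. If motors run there but not on the patterns, look at the surface and networks first.

The usual fallback, for protein that drives gliding but never runs, is residues 1–938, a flexible 19-residue linker and a leucine zipper. However, it matches full-length speed less closely on single filaments, which matters for your junction comparison. Put the full-length motor on your first patterns.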